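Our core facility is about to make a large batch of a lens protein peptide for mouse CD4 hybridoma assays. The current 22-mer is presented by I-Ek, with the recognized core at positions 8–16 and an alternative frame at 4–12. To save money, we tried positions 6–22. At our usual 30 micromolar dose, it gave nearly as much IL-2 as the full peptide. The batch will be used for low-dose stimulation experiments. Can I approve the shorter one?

Plan on 4–22 unless a titration clears the shorter version. Your high dose may be near saturation, where a severalfold potency loss barely shows. Positions 4 and 5 are P-4 and P-3, and their native residues can support your epitope in ways that glycines only partly reproduce. Keep them despite the alternative frame, since deleting its anchor can cost more than it gains.

Make small lots starting at 4, 5 and 6, plus 4–22 with its first two residues changed to glycine to distinguish length from side-chain effects. Keep the core, C-terminus and terminal chemistry identical. Run dilution series alongside the 22-mer and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose).

Approve a truncation only when both EC50 and maximum hold up over repeated assays. Improved activity after disrupting the alternative frame would point to competition. The evidence for keeping four residues comes chiefly from one epitope on one allele, so yours may prove more forgiving.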